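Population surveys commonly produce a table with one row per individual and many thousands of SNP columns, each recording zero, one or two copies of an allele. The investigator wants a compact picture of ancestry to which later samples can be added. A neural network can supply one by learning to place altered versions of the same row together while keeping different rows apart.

Relatives carry differing alleles, and nothing flags those differences. Training views should differ likewise. For each view, draw a probability uniformly between 0 and 0.99 and flip markers at that rate: 0 and 2 become 1, while 1 becomes either homozygote equally often. Such unrealistic rates are intentional. Apply masking afterward, only as a supplement. By itself it can give about fourfold more classification errors, even when intensified, possibly because individual fingerprints survive. Support for that figure is narrow, so compare both augmentations on held-out individuals.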